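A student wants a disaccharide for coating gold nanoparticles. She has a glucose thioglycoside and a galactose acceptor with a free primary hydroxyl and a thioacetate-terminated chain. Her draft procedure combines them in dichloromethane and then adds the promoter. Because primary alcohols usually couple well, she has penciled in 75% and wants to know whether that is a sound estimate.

Coupling yield depends on what the promoter reacts with. Thioglycoside promoters seek sulfur, and both partners contain it. Premixing therefore probably sacrifices the thioacetate and can leave almost no product.

Since activation consumes promoter one for one, leftover promoter equals promoter added minus donor activated. Make that zero before the acceptor enters. Treat the donor alone at −78 °C with 3 equivalents of AgOTf and 1.0 of p-toluenesulfenyl chloride, confirm its disappearance by TLC, then add 0.9 equivalent of acceptor. Roughly 70% becomes attainable, but the mechanism is unproven, so test a small portion.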